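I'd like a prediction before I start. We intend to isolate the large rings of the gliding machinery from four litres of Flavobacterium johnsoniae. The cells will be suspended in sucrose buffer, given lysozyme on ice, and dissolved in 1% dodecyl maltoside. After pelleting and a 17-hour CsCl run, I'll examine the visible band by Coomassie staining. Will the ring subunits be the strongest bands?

They may well be minor ones. You are adding an agent outside an intact structure and counting on it to act throughout, yet it can only work where it arrives. In living kidneys, calcium dye placed under the capsule labels some tubules but barely marks the collecting ducts, probably for lack of access, and it has to be delivered to them by micropipette.

Your hard-to-reach target is the peptidoglycan, and the cells can lyse with plenty of it undigested. The likely result is fragments studded with OmpA-like proteins, too small for the clearing spin but large enough to accompany your rings. You could take those proteins for subunits, or decide that the rings are rare. The fragments are inferred, and the evidence comes from one species.

Bring the enzyme to the exposed wall instead. Start with detergent lysis, clear at 10,000 × g, and collect the particles at 140,000 × g for 40 minutes. Take them up in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA and protease inhibitors, with lysozyme at 0.5 mg/mL. Give this 15 minutes at 37 °C, then spin at high speed again. The released proteins should stay in the supernatant, so take only the pellet on to CsCl.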